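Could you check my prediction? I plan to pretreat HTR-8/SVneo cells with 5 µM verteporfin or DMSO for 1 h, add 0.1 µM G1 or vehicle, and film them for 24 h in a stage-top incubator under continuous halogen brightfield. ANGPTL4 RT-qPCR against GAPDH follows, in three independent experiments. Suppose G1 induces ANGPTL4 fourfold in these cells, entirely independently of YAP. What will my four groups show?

The simple prediction assumes that verteporfin differs from DMSO only by inhibiting YAP. Relative ANGPTL4 would then be 1 with vehicle, 4 with G1, about 1 with verteporfin and about 4 with both, allowing for any YAP contribution to basal expression.

The illumination seems to cancel because every group receives it. However, verteporfin is a clinical photosensitizer that absorbs strongly near 690 nm and in the blue, and a halogen lamp supplies both. The DMSO cells merely receive light, whereas the verteporfin cells generate singlet oxygen. Micromolar verteporfin can kill cultured cells at roughly a few joules per square centimetre or less. Even a modest 0.1 mW/cm² of usefully absorbed wavelengths delivers about 9 J/cm² over 24 h. Protein cross-linking, oxidative stress and extensive death are therefore likely, and should outweigh any off-target action the drug has in darkness.

Normalizing to GAPDH will not cancel this damage. Dying cells lose transcripts at different rates, while stress can itself move ANGPTL4 in either direction. If the lamp covers only part of a well, the harvested RNA will also come disproportionately from cells outside the beam. Comparing the combination with verteporfin alone does not help, since badly injured cells may be unable to respond to G1 by any pathway.

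The likeliest result is about 1 for vehicle and 4 for G1, with both verteporfin groups rounding, blebbing and dying in the illuminated area, probably within hours. Those two groups will give poor RNA yields, late GAPDH signals and unreliable ratios, with G1 induction blunted or lost. This would resemble YAP dependence even though none exists. The expression experiment should be run in darkness, with dim-light handling and a viability check, and YAP knockdown or a non-photosensitizing TEAD inhibitor should be used for filming.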